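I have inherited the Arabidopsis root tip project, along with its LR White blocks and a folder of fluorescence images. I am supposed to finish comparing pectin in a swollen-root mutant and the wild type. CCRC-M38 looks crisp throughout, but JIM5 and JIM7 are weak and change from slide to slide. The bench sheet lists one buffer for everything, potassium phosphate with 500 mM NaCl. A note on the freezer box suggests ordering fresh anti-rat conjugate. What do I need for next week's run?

What catches my eye is that the JIM slides were washed in 500 mM NaCl. That is a CCRC recipe, and JIM and LM antibodies can label erratically in it, probably because salt loosens their hold on the glycan. The JIMs are also my only rat primaries, so a buffer problem would look just like a bad conjugate. Crisp labeling by mouse CCRC-M38 does not clear the buffer for them. The order can wait.

1. I will make two bottles of 10 mM potassium phosphate, pH 7.2, one with 5.84 g/L NaCl (100 mM) and one with 29.2 g/L (500 mM).
2. CCRC-M38 will stay in high salt on its own slides.
3. The JIMs will get 100 mM for every wash and for diluting the secondary, because the bound primary sits in that solution for the whole incubation. I will block and apply the primaries in it too, simply as a precaution.
4. Before the full run, I will label replicate neighboring sections with each JIM at both salt levels, keeping antibody lots, dilutions, timing and exposure the same.
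5. Both conditions will include known positive tissue and a section without primary, so that I do not mistake extra background for recovery.

If specific signal returns in low salt, I will redo the JIM labeling for both genotypes. If even the positive tissue is weak in both buffers, it is time to check the conjugate and the primaries. If it is bright at 100 mM while my roots stay weak, the roots have little accessible epitope. Esterification or masking could cause that with no loss of pectin.

The check matters because the advice comes from one lab's practical observation, without a titration. Either JIM might tolerate high salt, and 100 mM is only a working value. For the final comparison, I will fix each antibody's buffer across genotypes and state it in the methods.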